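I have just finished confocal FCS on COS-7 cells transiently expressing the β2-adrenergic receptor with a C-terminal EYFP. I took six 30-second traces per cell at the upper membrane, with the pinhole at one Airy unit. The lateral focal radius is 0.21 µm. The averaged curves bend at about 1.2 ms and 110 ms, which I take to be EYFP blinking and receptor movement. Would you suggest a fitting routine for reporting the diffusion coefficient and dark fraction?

First, remeasure a few cells at one and two Airy units. If the 1.2 ms time increases, it reflects diffusion, and calling it blinking would inflate your dark fraction. If it does not, keep it as photophysics. I expect an increase, because your focus includes cytoplasm containing membrane-bound receptor, often around a quarter of the diffusion amplitude.

In that case, build the fit as follows:

1. Add a surface term, (1 − f)/(1 + τ/τslow), to an intracellular term, f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], using your calibrated structure parameter s.
2. Multiply by [1 − T + T·exp(−τ/τT)]/N and add an offset. Start τT at 5–10 µs and bound it well below τfast. T is your dark fraction.
3. Compare weighted residuals with those of your blinking fit, since R² may look equally good.
4. Apply D = w₀²/(4τD). Your approximate times imply 0.1 and 9 µm²/s.

As confirmation, focusing slightly deeper should raise f but preserve both coefficients. Call the quicker component fast intracellular diffusion, as its carrier is uncertain.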